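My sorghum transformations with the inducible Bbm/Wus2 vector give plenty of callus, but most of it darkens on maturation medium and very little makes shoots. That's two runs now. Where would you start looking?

I'd start with whether Bbm/Wus2 is really off during maturation, because continued expression keeps callus proliferating and blocks shoots. Run RT-qPCR a week after inducer withdrawal, against induced and never-induced tissue. If expression persists, shorten induction to the first week or two and add an inducer-free passage, or pick less leaky events. If your vector instead uses inducible Cre to remove the genes, check excision by PCR and strengthen that treatment.

Next I'd suspect phenolics and callus age, especially if brown or purple pigment stains the agar. Subculture every 7 to 10 days, add 0.5 to 1 g/L PVP, and move tissue to maturation earlier, in darkness initially. Transfer only compact, pale, nodular pieces, since watery callus rarely regenerates.

Third, much of the callus may be escapes that die as selection bites, because Wus2 also stimulates untransformed neighbors. If the dark pieces lack your marker, tighten selection earlier.

To separate these quickly, split your remaining callus across maturation plates with and without selection, alongside untransformed callus without selection. Death only on selection suggests escapes or too high a dose. Failure of just the transformed tissue on both implicates Bbm/Wus2. If everything darkens, remake the medium, check that 2,4-D was left out, and test it with young callus from Tx430 immature embryos.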